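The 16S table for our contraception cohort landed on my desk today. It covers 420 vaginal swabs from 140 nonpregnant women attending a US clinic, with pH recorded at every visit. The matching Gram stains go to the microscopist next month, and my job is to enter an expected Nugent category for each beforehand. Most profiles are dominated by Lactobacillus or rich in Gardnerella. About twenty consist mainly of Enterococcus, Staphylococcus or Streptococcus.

Most people would start by turning each taxon into a morphotype and adding the points. That should serve for most of my table, giving low scores for Lactobacillus and high ones for Gardnerella or BVAB1. For Enterococcus and Staphylococcus it gives 4–6, since absent lactobacilli earn four and cocci earn zero. Yet those communities most often score 0–3, so I would be a whole category too high.

The reason is unsettled. Reads are proportions, and a slide needs only one to four Lactobacillus-like rods per field, without other scored forms, to get a 2. Other Gram-positive cells might also be counted as lactobacilli. I therefore need predictions based on each subtype's paired smears.

1. I will reconcile taxon names with VALENCIA and use its fixed centroids, because clusters built from our cohort would depend on who enrolled.

2. I will give each swab the subtype with the highest Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq), where p and q are sample and centroid proportions. Low values and close calls get a manual look.

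3. I will keep IV-C split into C0 (mixed, some Prevotella), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus).

4. I will enter 0–3 for C2 and C4, accepting that some will come back higher. The other IV-C swabs get marked uncertain, including the streptococcal ones.

5. I will hide my entries from the microscopist and confirm whether her upper categories are 4–6 and 7–10 or 4–7 and 8–10. Afterward I will tabulate subtype against score, by swab and by woman. Discordant slides get separate rod and coccus counts before anyone alleges an error.

6. I will treat pH as supporting evidence only. Just two in five or so C2 and C4 swabs are likely to be at or below 4.5, so a reading of 5 will not change my entry.

These subtypes are rare and the evidence is thin. My column will state the likeliest category, without a probability or a verdict on health.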